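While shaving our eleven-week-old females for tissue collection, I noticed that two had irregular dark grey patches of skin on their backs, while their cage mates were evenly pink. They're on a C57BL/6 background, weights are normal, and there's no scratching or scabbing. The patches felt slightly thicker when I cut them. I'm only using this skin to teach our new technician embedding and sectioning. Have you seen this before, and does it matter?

Those are almost certainly patches of anagen, the growth phase of the hair cycle, and they're common in C57BL/6 mice. Their back skin gets its colour from growing follicles, so it's pink at rest and grey and thicker during growth. Around eleven weeks, mice start leaving the resting phase in patches, each on its own schedule.

It's fine for teaching, and even useful. Embed a strip spanning a grey and pink boundary, cut along the head-to-tail axis, and your technician can see long, pigmented follicles reaching into the fat beside short resting ones. Getting those long follicles in full is a good test of orientation, too.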